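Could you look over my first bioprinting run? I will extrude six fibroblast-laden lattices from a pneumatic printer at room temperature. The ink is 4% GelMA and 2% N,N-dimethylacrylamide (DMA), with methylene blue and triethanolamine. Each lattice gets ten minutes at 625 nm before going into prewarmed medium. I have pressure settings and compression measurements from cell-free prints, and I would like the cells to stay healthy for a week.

What catches my eye is warm medium directly after a short cure with DMA. Your filaments may hold their shape with most of that monomer unreacted, and warmth sharply increases its toxicity. Printing faster will not remove it.

Chill the printing stage, curing enclosure and medium to 4 °C. Dissolve the GelMA warm, cool it until just pipettable, and mix in freshly harvested cells. If cold extrusion takes too much pressure, try 3% GelMA, which cures more slowly. Cold also slows curing, so verify that a cell-free lattice lasts an hour at 37 °C.

Illuminate at 4 °C, then give two ten-minute washes at that temperature, each with about 3 mL per 50 µL of ink. Exchange the medium again before warming.

Give every lattice equal chilling time and repeat your compression measurements, because cooling before crosslinking makes some GelMA formulations stiffer.

Support for this protection comes from one fibroblast line and one chemistry, so stain your lattices alongside room-temperature prints on days 0, 1 and 7.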